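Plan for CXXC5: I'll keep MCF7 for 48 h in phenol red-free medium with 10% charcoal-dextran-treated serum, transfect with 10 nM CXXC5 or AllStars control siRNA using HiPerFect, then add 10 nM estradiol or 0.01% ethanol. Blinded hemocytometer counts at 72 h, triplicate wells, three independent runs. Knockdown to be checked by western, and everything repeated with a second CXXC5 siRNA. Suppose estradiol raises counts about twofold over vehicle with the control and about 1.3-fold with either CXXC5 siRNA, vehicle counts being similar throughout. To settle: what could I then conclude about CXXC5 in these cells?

Let's put the numbers on the board with vehicle set to one. Estradiol takes the control cells to 2.0 and the knockdown cells to 1.3. Because the vehicle counts are similar, the smaller ratio reflects fewer cells with hormone, and we have lost about 70% of the estradiol-induced gain.

We might worry that HiPerFect, or any siRNA regardless of sequence, slows growth or blunts the estrogen response. But the AllStars wells receive the same reagent and the same 10 nM of RNA, and they still respond twofold. To create our result, that burden would have to fall much more heavily on both CXXC5 siRNAs while sparing their vehicle counts. A shared transfection effect might make the response smaller than in untransfected cells, but it cannot explain the difference between these matched groups.

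Next we ask about sequence-specific off-target effects. One siRNA could easily hit another gene needed for growth or estrogen signalling. Two independent sequences would both have to do so, to about the same degree, which is much less likely than their acting through the intended target. An siRNA-resistant rescue would strengthen the case, but we don't need it to draw a reasonable conclusion.

Provided the western confirms depletion with both siRNAs, we can conclude that CXXC5 is needed for the full estradiol-driven increase in MCF7 cell number over 72 hours, with no evident effect on basal numbers in steroid-depleted medium. The remaining 1.3-fold response could reflect residual protein or a CXXC5-independent component. Counts alone don't tell us whether CXXC5 supports division or survival, or whether it acts directly with the estrogen receptor or further downstream in the growth programme.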